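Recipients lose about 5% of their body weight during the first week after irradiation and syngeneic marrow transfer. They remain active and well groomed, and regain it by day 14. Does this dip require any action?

No. A 5% dip with recovery by day 14 in active, well-groomed mice is a normal, mild response to irradiation, which briefly reduces appetite and irritates the gut.

Carry on with your usual care and daily checks through the first two weeks. Call the vet if a mouse approaches your protocol's weight limit, keeps losing in week two, or becomes hunched, pale or lethargic.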